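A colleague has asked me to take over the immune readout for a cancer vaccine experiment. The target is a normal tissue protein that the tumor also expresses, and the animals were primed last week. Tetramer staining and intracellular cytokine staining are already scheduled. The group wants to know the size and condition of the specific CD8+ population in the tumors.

I need to settle what counts as the total. Tetramer seems the natural choice, but cells with sparse or weakly binding receptors can escape it while still making a little IFN-γ under heavy stimulation. A functional fraction built on that count could exceed 100% in a damaged population.

So I will run both assays on separate aliquots of perfused tumor and matched blood. Stimulation will last five hours at roughly 1 µg/mL peptide, with brefeldin A for the last four. My gates must allow for CD3 and CD8 downregulation. After removing background, I will take tetramer percentage over IFN-γ percentage. Agreement in blood alongside a tumor ratio under one would point to failed detection.

Condition needs its own measurements. I want tenfold peptide dilutions, scaled to each sample's top-dose plateau, to expose poor sensitivity. I also want IFN-γ brightness, TNF-α and CD107a among responders, with spleen as an additional reference.

The precedent is limited, and long exhaustion could flip the gap. I will report whatever these animals show, treating both counts as potentially incomplete.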